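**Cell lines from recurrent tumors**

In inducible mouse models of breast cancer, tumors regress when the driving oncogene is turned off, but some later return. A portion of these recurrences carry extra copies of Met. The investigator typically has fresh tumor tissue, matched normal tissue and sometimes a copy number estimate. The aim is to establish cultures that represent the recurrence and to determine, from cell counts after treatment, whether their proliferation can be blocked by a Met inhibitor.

Such counts come from cells that have been separated from their stroma and expanded in medium. Stroma can provide hepatocyte growth factor (HGF), the ligand for Met, and amplification does not always remove the need for it. Serum, EGF and insulin may be inadequate substitutes. Deprived cells then barely divide with or without inhibitor, so a sensitive tumor appears unresponsive. HGF should therefore be present from the outset and varied in the assay.

1. Prepare DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin. Omit the transgene inducer.
2. Plate most of the digest with 250 ng/mL recombinant HGF and the remainder without. When copy number is unknown, divide it between the two media.
3. Follow Met copy number from tumor to early passages by qPCR, relative to a reference gene and normal tissue. A decrease points to amplicon loss or overgrowth by other cells.
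4. Bank the line, then find the lowest HGF dose that sustains growth and amplification.
5. Culture each line, including a non-amplified control, for three days with vehicle, HGF, 500 nM crizotinib, or both agents. Express growth as doublings, log2(final count/starting count), and assess the drug within each HGF level.
6. Verify that phospho-Met increases with ligand and decreases with inhibitor.

Ligand dependence appears as an HGF-driven gain in growth that crizotinib removes. Similar growth in all four conditions indicates Met independence, whereas inhibitable growth without added ligand suggests autocrine or constitutive activity. Resistance must never be inferred against a control that failed to grow.

The frequency of HGF dependence is unknown. Direct evidence is sparse, laboratories disagree, and derivation in HGF may itself select for the trait. Use the parallel cultures to check each tumor. Omit HGF from lines shown not to need it, as it may lower their inhibitor sensitivity.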